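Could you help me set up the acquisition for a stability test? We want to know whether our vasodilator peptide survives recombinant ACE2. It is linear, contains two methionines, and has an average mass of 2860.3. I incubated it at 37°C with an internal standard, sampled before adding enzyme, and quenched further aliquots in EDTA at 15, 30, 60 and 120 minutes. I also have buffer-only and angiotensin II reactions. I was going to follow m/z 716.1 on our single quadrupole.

Add channels for oxidized peptide before you run the series. A molecule that gains oxygen leaves 716.1 without being cut, and such molecules can approach half the total in two hours. Your buffer-only reaction cannot reliably correct for this, because oxidation may depend on the enzyme preparation. Evidence for that dependence is limited, so measure it in each aliquot.

1. Scan the first and last samples over m/z 300–1200 for fragments and oxidized full-length forms.
2. At charge 4, monitor 716.1, 720.1 and 724.1, corresponding to zero, one and two added oxygens. Include any higher forms you find.
3. Integrate each at its own retention time, expecting sulfoxides earlier.
4. Calculate R = (unmodified area + all oxidized areas)/internal standard area. Percent uncleaved is 100 × R(t)/R(0). Report oxidation separately.

If the sum drifts as oxidation increases, check relative responses with a deliberately oxidized standard. Fit a half-life only if the sum falls and fragments grow. A steady sum without fragments supports resistance, provided your angiotensin II was cleaved.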